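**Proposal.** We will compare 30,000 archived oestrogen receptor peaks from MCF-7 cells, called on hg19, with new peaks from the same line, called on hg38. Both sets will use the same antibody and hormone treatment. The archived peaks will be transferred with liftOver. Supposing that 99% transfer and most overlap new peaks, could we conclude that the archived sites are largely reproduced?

**Review.** Differing antibodies would be the first concern, but yours are the same.

The plan does rely on a single source of matches, which can mislead when the sequences have diverged enough for search methods to disagree. Between human and mouse, liftOver's chains omit many alignable regions, so a peak should be called non-alignable only after an independent multispecies alignment also fails.

However, hg19 and hg38 are assemblies of one species. Nearly all the sequence is identical, and no distant orthology has to be detected. Your conclusion would stand. Use the standard hg19-to-hg38 chains, state how many peaks failed to convert, and calculate the overlap as planned, without a second alignment.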